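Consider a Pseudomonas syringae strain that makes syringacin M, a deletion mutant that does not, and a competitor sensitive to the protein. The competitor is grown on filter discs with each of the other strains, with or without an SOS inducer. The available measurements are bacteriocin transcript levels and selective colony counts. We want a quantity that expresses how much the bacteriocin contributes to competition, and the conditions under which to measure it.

A competitor encounters only protein that has left the producer. Write its exposure as D = P × r, where P is the amount made and r is the fraction released. Mitomycin C raises transcription and presumably P. However, syringacin M has no known dedicated lysis gene, so r probably stays near zero, and D with it.

Drying raises r, probably through producer death. This fixes the order of operations. Grow the 1:1 mixtures for 16 hours at 28°C to establish them. Dry the discs for 4 hours at about 33% relative humidity to free the protein. Move them, unrinsed, to fresh King's B with a soft overlay containing 1 mM CaCl₂, and count at 48 hours after spotting, once survivors have regrown.

The final competitor count is N × d × g × b, representing initial number, drying survival, growth and the bacteriocin's effect. With the mutant, b = 1. Provided producer and mutant recover equally, the other factors cancel:

log10(competitor CFU with mutant / competitor CFU with producer) = −log10(b).

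Expect positive values after drying and regrowth, and roughly zero in undried controls. This model is simplified, since drying may also concentrate the protein or increase uptake.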